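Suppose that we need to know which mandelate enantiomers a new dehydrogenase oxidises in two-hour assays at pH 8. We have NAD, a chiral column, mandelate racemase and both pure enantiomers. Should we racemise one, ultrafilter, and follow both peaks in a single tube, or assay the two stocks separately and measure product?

The first route assumes that greatly reducing an activity abolishes its effect. Small remainders can be magnified: an overexpressed, nominally uncoupled receptor still signals substantially, probably because cells amplify its output.

Here, racemase turning over for two hours could convert the unused enantiomer into the used one, disguising a selective dehydrogenase as unselective. That is a suspicion, borrowed from an epimerase whose activity can outlast ultrafiltration.

Choose separate assays, because disappearance from the filtered mixture cannot prove acceptance. Both enantiomers give the same keto acid, so product identity wouldn't rescue it either. Incubate each stock with dehydrogenase and NAD, never adding racemase. Confirm on the column that the opposite enantiomer doesn't appear with the preparation when NAD is omitted, and assign specificity from keto acid formed with matching NADH.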